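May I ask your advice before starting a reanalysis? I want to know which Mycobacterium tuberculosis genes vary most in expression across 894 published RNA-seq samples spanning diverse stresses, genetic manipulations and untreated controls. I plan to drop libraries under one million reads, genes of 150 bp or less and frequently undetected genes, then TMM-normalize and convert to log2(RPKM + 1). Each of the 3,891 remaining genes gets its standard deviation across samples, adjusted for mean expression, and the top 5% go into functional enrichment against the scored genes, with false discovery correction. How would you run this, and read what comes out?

I first ask what a large standard deviation would mean here. It rewards both the size of a response and how often the collection triggers it. As a rough example, a five-unit log2 shift in a fifth of the samples gives a standard deviation of 2, while the same shift in 1% gives only 0.5. Popular experiments such as hypoxia will therefore weigh heavily. That arithmetic also reassures me about engineered deletions and overexpression: a gene altered in a handful of libraries might cross the cutoff, but such genes are unlikely to dominate the list.

Next I wonder about differences between laboratories. Library preparation can shift individual genes in ways that TMM will not remove. To take over the top ranks, though, those shifts would have to rival stress responses of tens to hundreds of fold, which seems unlikely. I would avoid regressing out study wholesale, because study and treatment overlap and I would erase the biology I want.

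I also consider counting noise. A million reads over about 3,900 genes averages roughly 250 per gene, with the typical gene lower. Your gene filters and mean adjustment should handle that, provided the threshold counts reads assigned to genes after excluding ribosomal RNA.

I would run it as planned, using TMM-adjusted library sizes for RPKM, fitting a smooth trend of standard deviation against mean, and ranking the residuals. I would test the top 195 or so against the 3,891 scored genes, then check that leading terms survive dropping the largest studies and note any resting on one operon. I expect inducible programmes such as the DosR regulon, metal responses and lipid metabolism to feature prominently. I would read these as the genes whose expression changes most across the sampled conditions, which does not itself establish essentiality or cell-to-cell variability.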